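A control with some activity of its own takes a share of the effect that you hoped to measure. Consider L-serine, which keeps non-dividing yeast alive for longer. Its mirror image, D-serine, cannot substitute as a nutrient and looks like an ideal blank. At high doses, however, it too lengthens survival, by an unknown route, so comparing the two undersells L-serine. Only cultures given neither reveal the full benefit.

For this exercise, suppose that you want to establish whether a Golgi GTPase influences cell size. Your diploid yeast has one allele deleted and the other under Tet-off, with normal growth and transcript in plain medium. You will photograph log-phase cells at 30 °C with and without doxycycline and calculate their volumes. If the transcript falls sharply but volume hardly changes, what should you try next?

The solution begins with what the two cultures have in common. Both have been genetically rebuilt, just as both serine cultures receive a supplement, and nothing represents the undisturbed state. The cells in plain medium, like those on D-serine, may already show much of the response. If they are swollen nearly to their limit, more doxycycline will achieve little, and you may abandon a gene that strongly affects size.

The next experiment should therefore test the baseline. A promoter swap can cause partial loss of function without repressor, even when growth and transcript look right. Return the gene to the conditional strain with its own promoter and terminator, using about 1 kb on each side. Measure volumes in this add-back, the conditional strain and the wild-type parent, with and without doxycycline. Oversized untreated cells that return to normal in the add-back would show that the gene affects size. Confirm that result in an independent transformant.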